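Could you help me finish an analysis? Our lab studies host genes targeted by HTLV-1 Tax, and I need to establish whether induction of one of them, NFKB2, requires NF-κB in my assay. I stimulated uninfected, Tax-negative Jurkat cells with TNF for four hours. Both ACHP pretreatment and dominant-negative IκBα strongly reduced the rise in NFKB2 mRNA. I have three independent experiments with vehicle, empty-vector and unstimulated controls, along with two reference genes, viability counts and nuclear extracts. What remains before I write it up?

A standard inhibitor analysis will do here.

Extra work is needed when Tax is the inducer. In T cells, Tax protein can depend on NF-κB for its stability, so a drug, dominant-negative IκBα or an NF-κB-defective Tax mutation can each reduce the amount present. That can happen with steady Tax mRNA and an NF-κB-independent promoter, and the comparison must then be made at matched Tax protein. Not every laboratory finds this, so check it by blot if you later move to Tax-expressing cells.

Your cells contain no Tax, and the stimulus is a fixed dose of TNF that you added yourself. There is no Tax level to match, so I would go ahead like this.

1. Confirm that viability and both reference genes are stable across conditions. Blocking NF-κB can sensitize cells to killing by TNF, so look closely at the combined treatments.
2. Blot the nuclear extracts for p65, with a nuclear loading control, to confirm that each intervention blocked its entry into the nucleus.
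3. Average the technical replicates, and obtain ΔCq by subtracting the mean reference Cq from the NFKB2 Cq.
4. Within each treatment, subtract the stimulated ΔCq from the unstimulated ΔCq. With efficient primers, this gives log2 induction and accounts for any shift in basal expression.
5. Compare ACHP with vehicle, and dominant-negative IκBα with empty vector, pairing by experiment. Show the individual values and the mean differences with confidence intervals.

If the cells are healthy and the blocks worked, report that TNF induction of NFKB2 depends substantially on canonical NF-κB signaling in Jurkat cells. Agreement between the chemical and genetic approaches does strengthen your case, because it makes an off-target drug effect unlikely. Name TNF as the stimulus in your conclusion, since that is what you tested.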